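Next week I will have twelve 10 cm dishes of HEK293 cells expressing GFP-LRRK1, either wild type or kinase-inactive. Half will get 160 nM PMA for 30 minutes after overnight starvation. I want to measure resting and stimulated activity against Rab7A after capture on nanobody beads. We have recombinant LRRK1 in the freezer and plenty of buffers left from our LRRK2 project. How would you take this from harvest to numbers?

Make fresh buffer, because LRRK2 recipes usually contain 1% Triton X-100. That gives a normal LRRK1 yield with depressed activity, whereas 0.3% CHAPS or 1% digitonin yields enzyme that behaves more like your recombinant stock.

Combine 50 mM HEPES pH 7.4, 0.3% (w/v) CHAPS, 150 mM NaCl, 270 mM sucrose, 50 mM NaF, 10 mM β-glycerophosphate and 5 mM sodium pyrophosphate. At harvest, add 1 mM sodium orthovanadate, 1 µg/mL microcystin-LR and EDTA-free protease inhibitors.

Rotate 1 mg of cleared lysate with 10 µL of beads for two hours at 4 °C. Wash in Triton-free HEPES buffer, twice with 500 mM NaCl and once with 150 mM, then once in kinase buffer. React for 30 minutes at 30 °C with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate.

Divide the phospho-Ser72/total Rab7A ratio by the LRRK1 signal, treating the inactive mutant as background. Expect roughly sevenfold stimulation.

The detergent effect has had little replication, so include a matched Triton dish and recombinant enzyme. For simple lysate blots, keep Triton, which extracts about twice as much Rab7A.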